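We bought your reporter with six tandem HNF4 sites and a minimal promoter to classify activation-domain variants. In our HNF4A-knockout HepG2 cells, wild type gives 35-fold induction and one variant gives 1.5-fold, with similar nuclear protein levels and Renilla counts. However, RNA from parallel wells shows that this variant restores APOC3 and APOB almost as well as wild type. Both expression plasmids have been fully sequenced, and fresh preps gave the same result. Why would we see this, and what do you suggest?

Most likely, the variant has lost an activation function that our reporter needs but APOC3 and APOB can do without. With only HNF4 sites and a minimal promoter, the reporter relies on HNF4A to recruit coactivators itself. At native genes, neighboring factors such as C/EBP and FOXA may supply those contacts, though that would need testing for your variant. I would not classify this variant as loss of function from the reporter alone.

Overexpression could also be hiding a partial defect, because endogenous genes may saturate at low HNF4A activity. Titrate both plasmids over a 30- to 100-fold range, keeping total DNA constant, and measure luciferase and RNA together. If the variant falls behind on the native genes near parental HepG2 protein levels, it is probably a hypomorph. If it keeps pace throughout, promoter context is the better explanation.

Less likely, the variant binds our repeated site poorly while still binding native sites. A gel shift with both sequences would test that, while a GAL4 fusion would test activation independently of HNF4 site binding.

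For classification, I would run every variant on a native APOC3 or APOB promoter reporter alongside ours, and score those that work on only one as context-dependent. Add a wider qPCR panel, such as HNF1A, TTR and G6PC1, or RNA sequencing, since a variant can look normal at a few promoters and still fail at others. Calibrate each assay with known benign and pathogenic variants. If they still disagree, a knock-in at the endogenous locus is the best tiebreaker.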